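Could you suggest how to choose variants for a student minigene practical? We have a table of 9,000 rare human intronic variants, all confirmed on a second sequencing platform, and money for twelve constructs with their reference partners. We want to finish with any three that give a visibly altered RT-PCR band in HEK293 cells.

Rare calls usually raise fears of sequencing error, but your second platform takes care of that.

The natural approach is to take the top of a predictor's ranking, and any such selection favours familiar cases while shedding unusual ones. With SpliceAI, the casualties include branchpoint variants, which sometimes score zero. Someone seeking a patient's diagnosis would have to select these from branchpoint maps, and also look for acceptor dinucleotides created between the branchpoint and the normal acceptor.

Your table may well contain such variants, and you may well miss them. That does harm only when the answer depends on finding a particular variant or a representative set. You need any three that work, and an overlooked fourth takes nothing away from them.

So rank by SpliceAI, choose twelve high scorers whose predicted products fit your vector and would separate on a gel, and test each beside its reference. Keep the three clearest.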